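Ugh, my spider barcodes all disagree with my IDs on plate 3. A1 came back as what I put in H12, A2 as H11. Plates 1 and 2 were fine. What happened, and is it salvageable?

Plate 3 was almost certainly rotated 180 degrees, and yes, it should be salvageable without resequencing. That rotation swaps A1 with H12 and A2 with H11, exactly as you're seeing. It could have happened during tissue loading, a transfer or sequencing.

To confirm, make a copy of your plate map with both rows and columns reversed. A swaps with H, B with G, C with F and D with E, while each column becomes 13 minus its number. For a complete list of 96 wells, that simply means reversing the order. Compare all the barcodes with your IDs again. Your blank is a useful independent check, since its empty result should appear in the opposite position.

If everything matches, reassign the sequences, keep the raw files unchanged and record the correction, including in anything already uploaded. If some still disagree, re-examine those spiders, especially juveniles, and re-extract from a leg where doubt remains.

Before reusing the DNA, find out whether the extraction plate is reversed too. Sequencing two or three wells whose opposite partners are different species will tell you. If they match your original map, the rotation happened at PCR or later. Otherwise, relabel the extracts as well.

Next time, mark the A1 corner boldly and put the blank in a different well on each plate, which exposes both rotations and plate swaps.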